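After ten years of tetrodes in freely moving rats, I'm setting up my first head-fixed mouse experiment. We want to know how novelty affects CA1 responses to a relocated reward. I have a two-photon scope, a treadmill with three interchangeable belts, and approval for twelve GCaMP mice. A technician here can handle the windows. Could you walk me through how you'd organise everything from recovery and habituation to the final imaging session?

I'd organise this around belt order, because the novel belt is also the mouse's second environment. Fields there may mostly follow the reward even once it's familiar. This varies between labs, so test for it before crediting novelty. Allow about ten weeks, and pilot two mice before two cohorts of five.

1. Allow two weeks after surgery, handling daily in the second and checking window clarity.
2. Start water restriction, typically to 85% of baseline weight, as your protocol permits. Build head fixation from 5 to 30 minutes over five days.
3. Train on belt A with one fixed reward for 10 to 14 days, until mice lick in anticipation and run 70 laps per session. Counterbalance which belt is A.
4. Record two baseline days at 920 nm and about 30 Hz, saving a reference image.
5. On A, before exposure to any other belt, run 30 laps, move the reward half the belt, and run 40 more.
6. Repeat on first exposure to B in six mice. Retest the other four on A throughout, to control for time and practice at switching.
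7. Train on B with a fixed reward to match A's lap count and retest, then finish on novel C. If the reward-following fraction on B returns towards baseline, that supports novelty, whereas persistence suggests history. Don't pool A and B as familiar.

New maps evolve even without relocation, so in half the mice tested on C delay the switch by 30 laps to measure that drift. Remount the belt on familiar days too, and reset position every lap with a sensor.

Unlike tetrodes, calcium imaging misses many single spikes and smears fields forwards, so analyse deconvolved activity during running and match speeds across conditions.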